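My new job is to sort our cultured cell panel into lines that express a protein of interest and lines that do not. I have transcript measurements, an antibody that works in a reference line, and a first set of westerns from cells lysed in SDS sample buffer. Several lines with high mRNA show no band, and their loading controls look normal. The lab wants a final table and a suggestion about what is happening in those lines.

The usual approach is to score blank lanes as negative and blame translation or degradation, but that assumes SDS recovers everything. Even at 4%, it can miss enough of a target to hide a low expresser. A normal loading control does not exclude this. My first task is therefore to see whether adding 300 mM NaCl changes the calls.

I need two buffers, both containing 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. For the salted version, I swap 0.6 mL of water per 10 mL for 5 M NaCl. I must not substitute KCl, because potassium precipitates the detergent.

Each exponentially growing culture, including the reference, gets two cold PBS washes before being halved. One pellet goes into each buffer at roughly 50 µL per million cells, and both receive the same sonication and heat. I then run matching cell equivalents side by side. Salty lanes may spread, so I measure each entire band below saturation and divide by its loading control.

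A repeatable new or stronger band means the whole panel should be extracted with salt. Knockdown will tell me whether the band is my target, while a salt titration and a second extraction of any insoluble residue will show whether I am still losing some. This remedy rests on qualitative evidence from a single protein, so I cannot predict the gain. Without one, I stay with standard buffer and label blank lines as undetectable under these conditions.

Lines with a faint, specific band enter the table as low expressers. Only then will I investigate any remaining mismatch with mRNA, using the improved buffer for proteasome inhibition and cycloheximide chases, including MYC as a control and harvesting before cell death begins. A scarce protein that is stable and does not build up would point indirectly to reduced translation.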